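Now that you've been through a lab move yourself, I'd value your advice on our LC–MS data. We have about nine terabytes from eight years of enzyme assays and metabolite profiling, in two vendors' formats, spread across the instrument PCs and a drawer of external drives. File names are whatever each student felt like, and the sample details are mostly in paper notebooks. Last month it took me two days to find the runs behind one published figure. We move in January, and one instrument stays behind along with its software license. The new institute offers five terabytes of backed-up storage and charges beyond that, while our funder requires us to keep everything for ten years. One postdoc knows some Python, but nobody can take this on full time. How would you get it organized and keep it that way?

I haven't moved a lab myself, but I would tackle the departing license and fragile drives first.

- Copy everything to two large drives, verify checksums, and transport them separately.
- Before January, convert the departing instrument's data to mzML with ProteoWizard msconvert, and export its methods and results. Check that they open, and keep the originals.
- Have your postdoc script an index of paths, dates and instruments, without renaming files. Scan the notebooks, and annotate published runs first.
- Put active and published data in the free five terabytes, and the rest in institutional tape or cloud archive storage, checking retrieval fees.

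From now on, require date, initials and notebook reference in file names, automate nightly copying, and make a list of the runs behind each figure a condition of submitting any paper.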